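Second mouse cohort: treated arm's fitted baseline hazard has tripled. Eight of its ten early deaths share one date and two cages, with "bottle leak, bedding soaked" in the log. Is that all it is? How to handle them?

Very probably, yes. Soaked bedding can kill mice through hypothermia, and eight early deaths could easily triple a fitted baseline hazard while flattening the slope.

- Confirm the cause with the animal staff and any necropsy records, and check both arms for other leaks.
- Censor the eight on the accident date, keeping their earlier time at risk. Apply the same rule to any survivors in flooded cages, and keep the other two deaths.
- Refit, and report results both with and without this censoring.

If the baseline returns to near the first cohort's, carry on. If it stays clearly high, allowing for its wide confidence interval, check the dose preparation and treated animals' weights. If those are fine, compare the cohorts' hazard ratios, since fitted baseline and slope can shift in opposite directions while the survival benefit holds. Have the bottles inspected and tell the vet, especially if only treated cages get medicated water.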